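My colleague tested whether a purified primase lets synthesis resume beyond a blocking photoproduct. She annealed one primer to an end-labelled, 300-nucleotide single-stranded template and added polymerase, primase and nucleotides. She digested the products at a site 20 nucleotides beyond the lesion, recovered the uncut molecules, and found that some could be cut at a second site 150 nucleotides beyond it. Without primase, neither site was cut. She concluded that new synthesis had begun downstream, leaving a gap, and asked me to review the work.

Her reading is sound. The same pair of digests would be misleading after replication of a duplex by a complete fork. There, lagging-strand daughters can resist a cut about 20 nucleotides past the lesion, and they are also duplex farther downstream, so they pass both tests. One then needs sites staggered out to roughly 85 nucleotides and an examination of the nascent strands.

Her template, however, is a single strand. There is no opposite parental strand from which a lagging-strand daughter could be made, and every labelled molecule carries the lesion. She can keep her design and complete the routine as follows.

1. Run the reaction alongside the existing control without primase, and include an undamaged template extended to full duplex.

2. Stop the reactions and remove the proteins without melting the DNA.

3. Digest at the near site. Confirm that a fully paired, lesion-containing standard is cut to completion, so that resistance cannot be blamed on weak enzyme or on the photoproduct itself.

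4. Recover the uncut molecules under native conditions, keeping the new strands annealed.

5. Split the recovered material. Digest one half at the far site and mock-digest the other.

6. Resolve both on a denaturing gel. Divide the cleaved signal by the total to obtain the fraction of recovered templates that are duplex at the far site.

7. Repeat with independent reactions, checking that cleavage at the far site still depends on primase.

Templates that were never copied beyond the lesion resist both enzymes, while those copied continuously through it are removed by the first. Molecules that resist the first and yield to the second therefore have the arrangement she proposes. Her report should note that very short gaps are missed, and that the result shows downstream priming on this substrate without establishing its frequency at a moving fork.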